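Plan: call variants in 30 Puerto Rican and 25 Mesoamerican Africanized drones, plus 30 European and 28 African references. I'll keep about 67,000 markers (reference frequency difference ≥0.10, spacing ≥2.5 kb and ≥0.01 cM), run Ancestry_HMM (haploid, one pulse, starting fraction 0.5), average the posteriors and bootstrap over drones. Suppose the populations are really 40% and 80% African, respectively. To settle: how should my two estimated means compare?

The setting I would think through is the 0.5 fraction, because it acts as a prior and posteriors fall back towards it wherever the markers say little. That could compress both means towards 50%, particularly the Mesoamerican one. Serious compression, however, would require much of the genome to lie in tracts with too few informative markers to identify them.

Honey bees recombine heavily, with a map of roughly 4,000–5,000 cM, so your markers average about 0.07 cM apart. Allowing roughly 30–60 generations since admixture, typical tracts should span a few centimorgans and contain dozens of markers. A marker with a frequency difference of 0.10 is weak alone, but that is your minimum, and the model accumulates evidence along each tract. Haploid drones also remove phasing ambiguity. The prior should therefore matter mainly at boundaries and in very short tracts, shifting the means by perhaps a few percentage points.

Reference panels of 28–30 also give noisy frequencies, so some markers will pass your threshold by chance. This blurs local calls, but African and European lineages have many real differences, and both populations are scored against the same panels. It is very unlikely to erase a 40-point gap.

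Expect the Puerto Rican mean near 40% African and the Mesoamerican mean near 80%, roughly twice as high, with clearly separated bootstrap intervals. The gap may be slightly compressed, which bootstrapping over drones will not capture, but the comparison should hold as planned.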